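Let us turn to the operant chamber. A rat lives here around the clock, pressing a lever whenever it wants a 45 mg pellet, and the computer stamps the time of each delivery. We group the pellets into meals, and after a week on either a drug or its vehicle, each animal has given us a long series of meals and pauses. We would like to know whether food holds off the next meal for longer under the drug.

First, estimate what the gut holds as each meal ends. Starting from empty after a long pause, shrink the previous fullness x to max(0, √x − k × gap/2)², then add the new pellets' weight. Use one emptying constant k for both groups, chosen to predict held-out control pauses. Now fit pause = a + b × fullness, separating day from night and allowing each rat its own intercept, and compare groups at matched fullness. Why not divide pauses by pellets eaten? That credits a snack with delay owed to leftovers and to baseline waiting.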